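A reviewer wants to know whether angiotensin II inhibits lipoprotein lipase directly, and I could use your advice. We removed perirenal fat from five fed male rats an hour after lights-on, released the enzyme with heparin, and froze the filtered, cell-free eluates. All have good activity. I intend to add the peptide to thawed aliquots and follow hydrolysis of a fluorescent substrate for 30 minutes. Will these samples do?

Using fat from a convenient morning dissection is the normal practice, and it can give a false negative when the question is whether angiotensin II lowers lipase mRNA in living explants. That response relies on phospholipase C β4, which is scarce near lights-on, so those experiments call for fed donors about six hours later. Your peptide goes into a cell-free eluate. Neither intracellular signaling nor transcription contributes to the readout, and your samples will do.

Thaw the aliquots on ice and choose a dilution that gives a linear signal over the full half hour. Run each rat's eluate with vehicle and a range of peptide concentrations, including the one used in your manuscript. Add enzyme-free blanks with and without peptide, plus orlistat as a positive control for inhibition.

Subtract the blank slopes and express each rate relative to vehicle for the same eluate. Report the mean and confidence interval across the five rats. If orlistat works and the peptide ratios cluster tightly around one, you can report no appreciable direct inhibition under these conditions.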